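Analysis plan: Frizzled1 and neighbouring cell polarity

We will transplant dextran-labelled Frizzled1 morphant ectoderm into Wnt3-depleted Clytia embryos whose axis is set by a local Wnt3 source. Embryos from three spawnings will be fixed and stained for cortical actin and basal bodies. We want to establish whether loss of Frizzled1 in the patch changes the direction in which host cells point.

Integration will be scored in three dimensions before anyone opens the basal body channel. An incompletely integrated graft can act as an aboral pole and reorient distant host cells without any knockdown, so pooling all surviving grafts could credit Frizzled1 with an effect of surgery.

We will image uncompressed embryos deeply enough to reconstruct side views, since flat projections conceal protrusions. A graft will be flagged if it protrudes, forms a radial rosette, or has a smooth border with host and donor cells elongated around it. Ungrafted ectoderm will provide the baseline for height and elongation.

Only flush, unflagged grafts will support conclusions about Frizzled1. Flagged grafts will be analysed separately and their frequency reported by treatment, because the morpholino could impair integration. Each spawning will include control grafts differing only in the knockdown, in comparable numbers, as a handful could miss an intermittent artefact.

We will record each graft's distance from the Wnt3 source. Proximity can mask reversal, so nearby negatives will count as uninformative.

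Each cell's angle will be atan2(Δy, Δx), measured from apical centroid to basal body, a direction that is normally oral. Offsets below 1 µm will be counted separately as unpolarised. Circular means and spreads will be compared within the graft and on its oral, lateral and aboral sides, with embryos as replicates.

Radial polarity that crosses the border smoothly, with cells' aboral sides facing the graft, will suggest an artefact. A detour with aboral reversal and normal oral and lateral neighbours will suggest a core polarity defect. Both include reversal behind the graft, so we will judge flanks, border and shape together.

These reference patterns rest on few embryos, and Frizzled1 may differ. A pole around integrated grafts that is absent from controls may be real. We will check any effect by injecting morpholino and tracer into one blastomere at about the 16-cell stage and requiring it to persist in flat tissue.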